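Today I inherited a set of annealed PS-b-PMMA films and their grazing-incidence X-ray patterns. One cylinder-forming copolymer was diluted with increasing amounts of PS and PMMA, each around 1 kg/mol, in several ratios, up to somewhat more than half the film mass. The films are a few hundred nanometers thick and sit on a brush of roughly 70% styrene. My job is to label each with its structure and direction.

These patterns arise when repeating domains scatter X-rays along their direction of repetition. Standing lamellae therefore give in-plane peaks, flat ones can hide behind the beamstop, and random grains give rings.

I could label everything from the brush, which favors upright cylinders and flat lamellae in neat material. For the heavily diluted films, that would probably be backward. Chain ends favor a wall, so short homopolymers should crowd the substrate. Lying cylinders put PS homopolymer against a brush that prefers it. Flat lamellae would exclude too much PMMA homopolymer, so I expect mostly standing ones.

I will first compute total PS by adding each component's mass fraction times its PS content. Lamellae become likely below roughly 0.45–0.6, depending on additive ratio. Order should be best at 50–60% homopolymer, although PMMA-only additions can disorder just past half.

Next I will trace the primary peak q* from low loading, looking for a dominant in-plane (√3/2)q* reflection from lying cylinders or ring-free integer orders from standing lamellae. The mechanism is inferred, and I will check my labels against cross-sections.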